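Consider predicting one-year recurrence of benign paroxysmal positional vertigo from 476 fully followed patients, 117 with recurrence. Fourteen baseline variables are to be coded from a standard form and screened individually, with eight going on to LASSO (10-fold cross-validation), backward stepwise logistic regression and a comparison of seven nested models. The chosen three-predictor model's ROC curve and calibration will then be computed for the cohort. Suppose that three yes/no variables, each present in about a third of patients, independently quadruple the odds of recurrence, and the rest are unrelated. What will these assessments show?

Logistic modelling with variable selection behaves best when outcomes are complete, predictors are common, and real effects stand well clear of noise. This cohort has those properties. Each true predictor has a log odds ratio of 1.39 with a standard error of roughly 0.25, placing it five to six standard errors from zero. All three should survive screening and selection. An unrelated variable might reach an intermediate model, but is very unlikely to displace one of them.

The main concern is that selection and assessment use the same patients. This inflates performance substantially when weak effects are picked from many candidates. Here nearly any resample would select the same three, leaving 39 events per retained coefficient. Optimism in the area under the ROC curve should be only around 0.01, too little to alter the interpretation.

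Assuming the predictors occur independently, about 30%, 44%, 22% and 4% of patients carry zero, one, two and three of them. Matching the overall recurrence of 24.6% gives risks of roughly 6%, 20%, 50% and 80%. Comparing patients with and without recurrence across those groups gives an area of about 0.76.

The assessments should therefore show moderate, real discrimination, with an area near 0.76 and a rough 95% interval of 0.71–0.81, on a curve with few corners because only eight predictor patterns exist. Calibration should lie close to the diagonal. Its in-sample slope of one is automatic, but the model is correctly specified here, so bootstrap correction should reduce it only slightly.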